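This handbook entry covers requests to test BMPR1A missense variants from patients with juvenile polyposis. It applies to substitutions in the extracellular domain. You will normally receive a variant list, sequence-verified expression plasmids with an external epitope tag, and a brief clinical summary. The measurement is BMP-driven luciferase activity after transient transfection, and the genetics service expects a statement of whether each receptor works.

Most people reach first for HEK293 EBNA because it transfects easily. However, production lines can make an impaired receptor appear normal in both activity and surface level, possibly through better folding. Never issue a normal result from them alone.

1. Use a BMP-responsive intestinal epithelial line and an unrelated non-production line. Bring every pass from a production-cell screen into both. This is the main protection against false reassurance.

2. Mark changes at cysteines, buried residues and glycosylation sites, since these may disturb folding.

3. Run wild type, empty vector, benign variants and a binding-defective variant in each line, plus a mild folding or glycosylation mutant where available. Disqualify a line from normal calls if that mutant passes. Binding mutants fail even in permissive cells, so they cannot substitute.

4. Confirm that wild type raises the signal above empty vector. Titrate DNA below saturation, starve cells of serum and include ligand-free wells, because excess receptor and background BMPs can obscure differences.

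5. Divide firefly readings by co-transfected Renilla to correct for DNA uptake. Express activity in each line as (variant − empty vector)/(wild type − empty vector), and measure the surface tag in each. Hold constructs, readout and timing constant so that the lines are comparable.

6. Draw separate thresholds from each line's benign and pathogenic controls, because response ranges differ. Issue "normal" when both non-production lines pass the variant and "damaging" when both fail it, regardless of any EBNA result. Otherwise issue "host-dependent" or "indeterminate".

7. Where lines disagree, compare surface-to-total receptor and glycan maturation to look for processing differences.

This precaution rests on scant evidence, to which assay differences may have contributed, and the mechanism is unconfirmed. You can check it by including production cells under identical conditions. They remain suitable for preparing protein and finding severe binding defects.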